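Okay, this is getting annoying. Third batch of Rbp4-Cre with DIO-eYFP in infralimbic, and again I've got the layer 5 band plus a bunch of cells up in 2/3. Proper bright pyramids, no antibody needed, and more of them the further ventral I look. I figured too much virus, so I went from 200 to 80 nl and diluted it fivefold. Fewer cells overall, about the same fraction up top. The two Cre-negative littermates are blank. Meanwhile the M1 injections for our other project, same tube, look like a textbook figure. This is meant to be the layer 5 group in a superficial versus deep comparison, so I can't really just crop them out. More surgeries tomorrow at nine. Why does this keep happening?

It's most likely the mouse line. Rbp4-Cre is tidy in M1 but less restricted to layer 5 in ventral medial frontal cortex. Blank Cre-negative controls argue against viral leak, and an unchanged fraction at lower dose suggests those cells really express Cre, so further dilution won't help.

The other possibility is a misplaced border, because the superficial layers thin ventrally and layer 5 sits closer to the pia. Check existing sections with DAPI today, then stain for Ctip2 and Cux1 or calbindin. Cells within the superficial marker band implicate the line, while cells below it may be upper layer 5.

I'd postpone tomorrow's layer 5 animals, or use the slot to pilot an alternative:

- My choice would be about 200 nl of AAVretro-Cre in PAG or lateral hypothalamus, with your DIO-eYFP in infralimbic. Use Cre-negative mice, or the upper cells will return. This labels deep, subcortically projecting neurons, so your claim becomes narrower.
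- If you only have Cre-positive mice, retrograde Flp with an fDIO reporter does the same job.
- If you need intratelencephalic layer 5 cells, look at another driver, checking its infralimbic expression in the Allen images first. Ntsr1-Cre (GN220) can label accumbens-projecting layer 5a cells here, but results with Ntsr1 lines are mixed and you may get mainly layer 6. Confirm the founder line, counterstain a pilot, and image both accumbens and thalamus before relying on it. Tracing from striatum or amygdala would also label 2/3.

If the markers confirm superficial cells, treat the three existing batches as mixed-layer injections.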